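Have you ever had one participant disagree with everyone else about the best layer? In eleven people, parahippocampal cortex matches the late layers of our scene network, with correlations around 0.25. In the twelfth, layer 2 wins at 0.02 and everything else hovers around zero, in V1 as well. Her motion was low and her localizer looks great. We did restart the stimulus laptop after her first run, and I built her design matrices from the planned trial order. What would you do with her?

I'd suspect her trial labels before her brain. A correlation of 0.02 is effectively zero, so layer 2 is just winning among noise. With V1 failing too and a good localizer, my best bet is that the restart reseeded or reset the sequence, so she saw a different order from the one you planned.

1. Analyse run 1 alone, since it preceded the restart. If V1 matches the network there but not in later runs, you have nearly pinned it down. One run is noisy, so compare it with single runs from the others.
2. Compare her presentation logs with your design matrices, and rebuild from what was actually shown. Look for a new seed, a wrong participant number, or a run counter that went back to 1. Without logs, try regenerating the order from the script, and check it against any button presses.
3. If the order is right, check timing, since the restart may have changed trigger handling or the wait for dummy scans. Plot the V1 response to all stimuli against baseline for each run. Wrong labels leave this response intact, whereas a timing error shifts or weakens it. Correct the onsets from the trigger times.
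4. If both are right, check that scans are paired with the correct run files and that her masks line up with the task images. An absent visual response despite all that suggests a display failure or sleep.

If you must choose among candidate orders, use V1 reliability across repeated images or V1 agreement with the other eleven. Keep the parahippocampal model fit out of that choice, so you aren't selecting for your result.

If the order is unrecoverable, rescan her or exclude the affected runs, dropping her entirely if run 1 is too little. Report the technical reason and show the group result with and without her. Check the other eleven against their logs while you're there.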